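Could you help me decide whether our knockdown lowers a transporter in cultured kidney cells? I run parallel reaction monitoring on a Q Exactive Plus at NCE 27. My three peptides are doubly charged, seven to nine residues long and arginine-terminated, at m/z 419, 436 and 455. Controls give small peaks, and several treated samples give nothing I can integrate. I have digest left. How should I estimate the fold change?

Try to recover those missing peaks before estimating anything. Your setting corresponds to a collision energy (CE) of about 20-22, whereas peptides like yours usually give most signal at half that. They cleave readily, and the surplus probably destroys the fragments you need.

Switch to direct CE and inject control digest at 10, the lowest value allowed. Continue with 12, 14 and onward until signal clearly drops. For each peptide, plot the areas of about ten strong fragments, separately and summed. Expect the best result at 10 or 12. If the curve only descends, accept 10 and note that the maximum lies at the instrument limit. This expectation rests on few peptides and one instrument, so let your curves decide.

Next, choose a fragment free of interference in the cell digest and set CE from its own curve, keeping enough qualifier signal for ion ratios. Check against NCE 27 in triplicate. Then reacquire both groups with the final settings and calculate the fold change, reporting a bound wherever treated samples remain unquantifiable.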